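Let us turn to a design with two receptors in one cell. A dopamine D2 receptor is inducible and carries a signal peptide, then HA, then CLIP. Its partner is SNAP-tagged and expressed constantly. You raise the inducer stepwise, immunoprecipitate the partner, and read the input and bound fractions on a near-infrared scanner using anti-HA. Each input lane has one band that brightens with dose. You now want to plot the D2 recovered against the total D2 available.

Both axes depend on whether your antibody sees all of the receptor. We tend to assume that denaturation exposes every tag. Yet with this arrangement, anti-HA can miss the mature, N-glycosylated form, which may be most of the protein. Your entire plot could describe immature receptor. So measure with anti-SNAP/CLIP, and sum the two forms.

First, grow parental, uninduced and induced cells, and another induced culture with about 6 µM tunicamycin present from start to finish. Include cells expressing each receptor alone, because the antiserum will also detect the SNAP-tagged partner, and overlapping bands would spoil the sum.

Second, prepare total lysates in 1% Triton X-100, 0.5% deoxycholate and protease inhibitors. Spin them clear, heat at 60–65 °C in reducing sample buffer, never boiling, and separate on a 4–12% Bis-Tris gel.

Third, apply an anti-SNAP antiserum that cross-reacts with CLIP. Put anti-HA from another host species in the scanner's second channel, and demand the same D2 bands in both before relying on it.

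Fourth, name the bands in the anti-SNAP/CLIP channel. D2 bands must be missing from parental and partner-only cells. Tunicamycin should remove the slow, mature band and leave a faster one. You cannot watch that happen with an antibody that never saw the slow band.

Fifth, subtract background. Total input receptor is mature plus immature, divided by the loading signal. Mature divided by that same sum of bands tells you whether processing changes with dose. Count both forms in the bound fractions too.

Finally, test the trend by near-saturating radioligand binding for binding-competent receptor, or with an impermeant CLIP substrate for surface receptor.

Remember that the support here is narrow, coming from one construct and one anti-HA reagent. We have no correction factor, and no proof that the sugars themselves hide the tag. Your two channels will tell you whether your construct is affected.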